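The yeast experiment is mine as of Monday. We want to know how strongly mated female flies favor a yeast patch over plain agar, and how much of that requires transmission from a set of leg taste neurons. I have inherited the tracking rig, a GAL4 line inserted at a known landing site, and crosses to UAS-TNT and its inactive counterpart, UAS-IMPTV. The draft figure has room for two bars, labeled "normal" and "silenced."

I can't put "normal" under the IMPTV bar without checking. That form of tetanus toxin leaves synaptobrevin intact, but animals expressing it can still fall partway toward the silenced phenotype. I could end up understating the appeal of yeast. The evidence I know best concerns larvae and dilute pheromones, so I have to find out whether it happens here.

My first job is to cross UAS-TNT to the empty landing-site stock. Those daughters will express neither toxin and will define normal preference. I'll keep IMPTV too, since dropping it could make me credit the entire loss to silencing.

Next I'll run a yeast dilution series on the non-expressing females and choose the concentration from that curve. I shouldn't assume that more is better.

Then I'll test all three genotypes side by side, with backgrounds matched and driver-only females included in case GAL4 matters. Each plate gives one replicate of (yeast time − agar time)/total time.

With B for baseline, I for IMPTV and T for TNT, I'll calculate Tukey intervals for the total deficit (B − T), the loss without cleavage (B − I) and the added loss from blocked transmission (I − T). That last reading assumes comparable expression.

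If B − I is tightly bounded near zero and T lies below both, silencing accounts for the deficit. A large p-value won't be enough. If I falls between the others, I'll call it intermediate and say that some loss may be nonspecific. If I is about as low as T, I can't attribute the loss to silencing.

A low I also means testing UAS-IMPTV without GAL4, to look for insertion, leak or background effects. I'll corroborate the neurons' role with a second silencer and remeasure B − I whenever we change driver, food or concentration. The figure needs another bar, and the label "normal" goes under B.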